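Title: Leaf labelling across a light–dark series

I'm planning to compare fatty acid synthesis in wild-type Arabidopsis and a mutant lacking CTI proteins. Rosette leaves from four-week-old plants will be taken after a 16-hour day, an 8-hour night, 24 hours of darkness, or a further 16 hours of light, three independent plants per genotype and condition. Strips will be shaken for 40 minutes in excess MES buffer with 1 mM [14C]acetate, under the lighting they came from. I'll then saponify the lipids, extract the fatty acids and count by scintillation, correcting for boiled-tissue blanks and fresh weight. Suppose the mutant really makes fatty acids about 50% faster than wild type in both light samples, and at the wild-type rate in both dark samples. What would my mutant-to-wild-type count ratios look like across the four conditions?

A freshly cut strip finds itself in buffer under the same lighting it had on the plant. Acetate enters within minutes, reaches the plastids and becomes acetyl-CoA. It must then pass through acetyl-CoA carboxylase, the step that CTI proteins restrain, so the label reports the relevant flux. Illuminated strips keep making ATP and reductant, while darkened strips retain their low synthesis rate. Brief handling light could activate the carboxylase, but that reverses within minutes and would affect both genotypes.

The incoming label also meets the leaf's own acetate, and unequal pools could dilute it unequally. However, tens of milligrams of tissue hold roughly tens of nanomoles at most, whereas each millilitre of bath supplies 1,000 nanomoles. Erasing a 50% increase would require the precursor's specific activity to be a third lower in the mutant. With a large external reservoir continually replenishing the cells, a difference in endogenous acetate is unlikely to do that. Unlabelled acetyl-CoA from pyruvate also contributes, so the counts are a relative measure, but nothing here suggests a large difference in that share between genotypes.

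Over the remaining incubation, the cell uses only a small part of the supplied acetate and puts its new fatty acids into lipids. Forty minutes is short compared with bulk lipid turnover, and saponification recovers the chains whichever glycerolipid they entered. Strips from 24 hours of darkness are carbon-starved and will incorporate little, but both genotypes share that state, and the label remains dependent on their own synthetic machinery.

The mutant-to-wild-type ratios should therefore be about 1.5 after the 16-hour day, 1.0 after the 8-hour night, 1.0 after 24 hours of darkness and 1.5 after the further 16 hours of light. Absolute counts will be much lower in the dark samples, making those two ratios noisier.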